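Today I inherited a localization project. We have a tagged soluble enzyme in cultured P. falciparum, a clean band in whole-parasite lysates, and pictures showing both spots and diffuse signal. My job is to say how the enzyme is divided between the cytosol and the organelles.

Whatever cytosol I leave behind will look organellar. Dosing KAE609 by growth EC50 or aldolase loss risks exactly that, since my enzyme may escape less easily. I'll compare vehicle, 100 nM and 1 µM for two hours, extract with 0.05% saponin, and judge EXP2-normalized retention at 1 µM against vehicle. I need synchronized 30–34 h trophozoites, normal sodium and saponin that frees aldolase only with drug. If aldolase stays, I'll revisit stage and lot first. Evidence for this dose is thin, so I'll also require a leaderless control to vanish.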